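Antithrombin, you may remember, can stop sticking to cells once they lose an enzyme that puts 3-O-sulfate on their surface sugars. It is tempting to declare the modification gone. Yet most of it can persist, in motifs that antithrombin doesn't recognise.

Fly geneticists meet something similar. A standard antibody against the germ-cell protein Vasa detects one species' version only. Early germ cells in hybrid ovaries may show just the other version, and so get scored as lost. In both cases, the probe's preference is read as the target's absence.

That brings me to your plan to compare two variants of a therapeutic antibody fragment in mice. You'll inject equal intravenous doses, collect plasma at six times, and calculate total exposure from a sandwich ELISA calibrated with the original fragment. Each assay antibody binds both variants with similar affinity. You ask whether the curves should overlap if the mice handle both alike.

They might not, because you're trusting a response established for one form to count another, and a weaker response would look like missing material. For antithrombin or the Vasa antibody, read your complete sandwich, and for the overlooked form, your new fragment. Under-reading would suggest lower exposure and higher clearance. Your case is subtler, since both forms are bound: the bias could go either way, and calibration can repair it.

A variant can be misread about fourfold with affinities matched and dilutions linear, possibly because the capture antibody's grip changes a distant epitope. Before dosing, measure both purified stocks by A280 and dilute each into blank mouse plasma on one plate. Confirm recovery at about five levels over several days, then read every animal against the variant it received.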